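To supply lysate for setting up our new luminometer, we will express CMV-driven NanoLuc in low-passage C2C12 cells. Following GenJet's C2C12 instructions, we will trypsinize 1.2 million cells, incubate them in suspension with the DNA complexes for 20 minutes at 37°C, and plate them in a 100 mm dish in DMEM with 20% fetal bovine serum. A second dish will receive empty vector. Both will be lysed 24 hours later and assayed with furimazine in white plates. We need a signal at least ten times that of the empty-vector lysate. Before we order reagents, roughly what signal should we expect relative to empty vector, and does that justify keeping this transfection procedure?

The ratio depends on how much enzyme is made and how little light the control produces. C2C12 cells have no luciferase, so empty-vector lysate contributes only detector noise and weak furimazine autoluminescence. NanoLuc is extremely bright, CMV is active in proliferating myoblasts, and 24 hours allows ample expression. Even 10% transfection of 1.2 million cells gives 120,000 expressing cells, so a well receiving 1% of the lysate holds enzyme from about a thousand of them, far more than detection requires.

A weak signal could come from poor delivery, cell loss or differentiation. The suspension step is the manufacturer's procedure for this line, and even a tenfold shortfall in delivery or survival would leave a wide margin. The complexes meet the cells before plating, which limits interference from the serum-rich medium. Low-passage cells kept in 20% serum for one day should not differentiate appreciably.

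A strong signal without NanoLuc expression is equally hard to explain. Residual serum can raise furimazine background, but both dishes share the same medium and handling. The likelier distortion comes from excess light, since concentrated lysate may saturate the detector or rapidly consume substrate. Neither threatens the tenfold requirement, but either would mislead during instrument setup.

Keep the transfection procedure and order the reagents. Expect at least a thousand times the empty-vector signal, and plausibly ten thousand to a million times. The exact ratio is uncertain, but clearing tenfold is close to certain. Read the lysate as a tenfold dilution series so that the luminometer is set up within its linear range.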